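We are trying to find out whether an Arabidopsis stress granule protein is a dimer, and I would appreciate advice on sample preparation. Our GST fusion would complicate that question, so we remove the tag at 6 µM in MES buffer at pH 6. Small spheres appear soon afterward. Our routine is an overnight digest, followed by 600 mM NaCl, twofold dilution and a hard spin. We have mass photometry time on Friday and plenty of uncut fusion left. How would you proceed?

I would establish what dissolves the spheres before Friday, since anything still condensed will be lost in that spin. Certain condensates, such as those of yeast Pat1 and Edc3, form at submicromolar levels and survive salt and glycerol, yet dissolve in arginine. Whether your plant protein does so needs testing.

Move aliquots into 25 mM HEPES pH 7.5, 150 mM NaCl and 0.5 mM TCEP, as acidity can favor condensation. Cleave at 6 µM. Within an hour of spheres appearing, compare 0, 50, 100, 250, 500 and 750 mM pH-adjusted arginine against high salt and glycerol at matched protein concentration. Avoid waiting overnight, which can increase the arginine needed.

Check by microscopy, spin, and divide each supernatant's gel band by its equal-volume unspun counterpart. Use the lowest dose giving almost complete recovery, or salt if it succeeds.

On Friday, cleave in that additive, having confirmed protease activity, and retain it during cleanup. Dilute immediately before acquisition, match blanks and calibrants, and look for aggregates. Compare two residual arginine levels, because arginine could weaken a real dimer.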